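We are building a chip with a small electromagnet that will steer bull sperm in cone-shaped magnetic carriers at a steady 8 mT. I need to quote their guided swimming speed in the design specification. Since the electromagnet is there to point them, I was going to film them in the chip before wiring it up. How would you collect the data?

Wire up the electromagnet first, and follow about ten swimmers with it off, at 8 mT, and off again. Measure path speed and straight-line progress each time, even if the beat rate looks constant.

Near a permanent magnet at 5–10 mT, bull sperm in 20 µm caps swim roughly 1.6 times as fast along their paths, so filming without the field understates their guided speed by about 40%. Your cones and electromagnet may or may not produce that gain. Quote the speeds you measure at 8 mT in the specification.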